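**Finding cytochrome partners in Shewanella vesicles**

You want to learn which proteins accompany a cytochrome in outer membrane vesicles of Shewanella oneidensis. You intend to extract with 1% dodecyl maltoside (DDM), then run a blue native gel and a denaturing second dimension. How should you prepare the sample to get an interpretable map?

A column of spots forms when one native band separates into its subunits. Smearing destroys that pattern, even for abundant complexes. Directly loaded Porphyromonas gingivalis vesicle extracts have this problem and benefit from washing, so check whether Shewanella behaves likewise.

Dilute a portion tenfold in cold native buffer with 0.5% DDM, and restore its volume on a 100 kDa ultrafilter before adding dye. Compare equal protein from washed extract, untreated extract and extract merely diluted to 0.5% DDM. Keep filtration only if the washed lane alone is sharp and retains your cytochrome.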